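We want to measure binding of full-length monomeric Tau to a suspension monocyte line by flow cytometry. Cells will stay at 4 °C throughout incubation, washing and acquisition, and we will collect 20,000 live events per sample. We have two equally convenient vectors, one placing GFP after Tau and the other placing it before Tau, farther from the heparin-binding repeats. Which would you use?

Most people would ask whether uptake will be counted as binding, but your constant cold suppresses endocytosis. I would think instead about hanging a whole folded domain on a ligand, since it can block contacts that the usual domain map omits. Bacterial proteins fused to a reporter enzyme show this: some are delivered well into host cells in only one orientation, possibly through signal masking, and even relatives can prefer opposite ends.

GFP is your reporter, and attachment to monocytes is the step it could prevent. You would see dim cells and underestimate their capacity to bind Tau.

Start with GFP after Tau. An enzyme of about the same size, APEX2, prevents detectable binding to neuroblastoma cells when it is on Tau's N-terminus, probably by hiding a binding region separate from the repeats. On the C-terminus it permits binding. That evidence covers one tag and one line, so make both of your fusions and titrate them beside free GFP, at equal molarities spanning 200 nM, for 30 minutes without serum. Keep the orientation whose signal above free GFP grows with concentration.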